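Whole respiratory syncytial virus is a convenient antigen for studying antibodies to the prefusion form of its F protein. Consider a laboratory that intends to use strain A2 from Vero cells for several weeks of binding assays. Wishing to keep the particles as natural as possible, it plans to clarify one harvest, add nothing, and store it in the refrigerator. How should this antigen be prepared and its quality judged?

Leaving the virus untreated does not preserve prefusion F. At 4 °C its share declines sharply within a day, and almost none survives three days. An assay for total F conceals this change.

Begin with the harvest. Infect at a multiplicity of 0.1–0.5, collect at 60–63 hours, and scrape and clarify in the cold. Avoid sonication, after which stocks are especially liable to start with little prefusion F. Any virus used unfixed must be used that day.

Fix the remainder while it is fresh, with about 0.05% formaldehyde at 25 °C for 24 hours, noting whether the recorded percentage means formaldehyde or formalin. Dialyze into 550 mM sodium chloride and confirm inactivation separately. The product loses prefusion F more slowly and can be stored at −80 °C.

Concentration matters. Below roughly 0.016% formaldehyde the decay continues, while above roughly 0.18% even total F binding can all but disappear. These boundaries are thinly supported, so settle them with your own titration. The classic treatment of 1:4000 at 37 °C for 72 hours leaves little prefusion F.

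Judge the antigen by sandwich ELISA, with AM22 detecting prefusion F, motavizumab detecting total F, and a capture antibody that blocks neither. Titrate the sample beside a stabilized prefusion standard and choose an absorbance in the linear range. For each detector, calculate:

F concentration = standard concentration at that absorbance × sample dilution factor at that absorbance.

Divide the AM22 concentration by the motavizumab concentration. Obtain this ratio at harvest and after one and three days of refrigeration. A low initial ratio calls for a different harvest, and a falling one calls for fresh virus or a formaldehyde titration. A steady ratio means refrigeration is adequate for that interval. When both signals drop, look into antigen loss, capture or overfixation. A laboratory without this assay should use its virus on harvest day or fix it immediately.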